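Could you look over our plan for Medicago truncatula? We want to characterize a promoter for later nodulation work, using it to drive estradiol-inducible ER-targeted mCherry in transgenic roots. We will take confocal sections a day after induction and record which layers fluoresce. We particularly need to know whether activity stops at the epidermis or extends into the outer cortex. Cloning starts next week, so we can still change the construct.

Add ER-targeted CFP under the same promoter. In Arabidopsis roots, one inducible ER-mCherry cassette gives neighboring cells a weak nuclear and cytoplasmic halo, while CFP is detected only in source cells, possibly in part through different sensitivity. This is not established for Medicago, but check for it, because a halo could pass for cortical expression.

Try 10 μM β-estradiol for 24 hours, and select roots with clear CFP induction. Image untransformed roots at identical settings and discount matching signal. Take thin sections through cortical nuclei, exposing for dim cells. Count a clear ER network or perinuclear ring as expression, and leave diffusely red cells unassigned.

Why would a halo form? Probably source cells make some free mCherry that moves, but this is untested. An internal start codon, incomplete targeting, cleavage or escape from the ER could each supply it. Your images will neither identify the cause nor exclude very weak expression, and removing that codon is not an established fix. The plan is the same under any of these explanations, so build the CFP version and set the boundary by its ER signal.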